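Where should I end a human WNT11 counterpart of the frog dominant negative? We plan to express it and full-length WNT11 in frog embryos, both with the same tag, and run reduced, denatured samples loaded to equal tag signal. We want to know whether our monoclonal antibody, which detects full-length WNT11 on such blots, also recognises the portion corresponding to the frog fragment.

Best answer: Borrowing an endpoint from a related protein can be risky, because matching fragments needn't accumulate or act alike. Human WNT11 cut at the aligned position is a scarce, weak inhibitor, probably because it is unstable. Ending 12 residues earlier strengthens it, although the same change weakens frog Wnt11b.

That misleads you only if your answer depends on potency or yield. Yours depends on antibody binding, and loading by tag signal puts equal amounts of each protein on the membrane. Poor accumulation could cost you sample, but couldn't imitate a missing epitope.

So align the proteins, place the stop after human residue 283, and make that one construct. It contains exactly the portion you are asking about.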